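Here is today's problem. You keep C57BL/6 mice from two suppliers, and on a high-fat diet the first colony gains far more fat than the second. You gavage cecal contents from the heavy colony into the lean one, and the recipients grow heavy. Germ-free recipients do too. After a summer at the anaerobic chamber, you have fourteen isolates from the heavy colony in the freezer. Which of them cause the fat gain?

Most of you would give each isolate to lean or germ-free mice, since both responded before. But cecal contents brought a whole community along. A lone isolate must find room, and any partners it needs, in the recipient. Both kinds of mouse may lack those partners, so a real driver can look inert.

Your best recipient is a heavy-colony mouse whose trait you have abolished with an antibiotic, because its partners may survive or regrow.

First, pilot drugs, starting with vancomycin at 0.25 g/L in drinking water for two weeks. You want the trait gone, your candidates depleted, and part of the community spared. Sequence to check, since killing the partners could hide a driver.

Second, withdraw the drug and confirm that the trait stays away for the entire feeding period. Fat accumulates slowly, which gives survivors time to rebound.

Third, treat your experimental mice, stop the drug, and gavage one isolate per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend in 1 mL of saline, and give 200 µL per mouse. Then start the diet.

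Fourth, take every control from the heavy colony. Untreated mice on saline define the full trait, and treated mice on saline define baseline. Other treated mice get an unrelated commensal, for specificity, or all fourteen isolates, to check the collection.

Fifth, calculate the fraction restored, (isolate − baseline) / (untreated − baseline), and sequence feces to see whether the community moves back toward its untreated state.

Only then try your hits in lean and germ-free mice. Failure there suggests dependence on context, and the hit stands.

The evidence for this design is thin, and it doesn't separate missing partners from poor engraftment, so measure colonization. If no drug suppresses the trait durably, test pools and leave-one-out mixtures in lean mice, and call single-isolate negatives inconclusive.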